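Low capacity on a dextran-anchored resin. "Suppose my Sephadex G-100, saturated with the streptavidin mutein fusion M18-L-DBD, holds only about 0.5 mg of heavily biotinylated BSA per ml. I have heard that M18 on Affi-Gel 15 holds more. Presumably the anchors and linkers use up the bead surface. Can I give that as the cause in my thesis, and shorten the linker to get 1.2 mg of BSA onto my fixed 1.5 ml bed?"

That capacity is normal. Sephadex stops accepting this fusion at roughly 5 nmol of tetramer per ml, and the shortage of ligand limits BSA binding. Amine-coupled M18 Affi-Gel holds about twice as much of this target.

You can offer surface crowding as a possible cause, but you cannot state it as fact. The pores may instead exclude large fusions. A bulkier SnoopTag/SnoopCatcher fusion saturates lower still, which fits either explanation. A shorter linker is therefore a gamble, and you do not need it to solve this problem.

1. Work out the shortfall. Capacity in mg/ml equals tetramer density in nmol/ml × BSA per tetramer × 66 ÷ 1,000. With 5 nmol/ml and about 1.5 BSA per tetramer, your bed holds roughly 0.75 mg. Adding more fusion to saturated beads will not raise that.
2. Amine-couple 1.5 mg of M18 to 1.5 ml of Affi-Gel 15. If all of it couples, you have about 15 nmol/ml binding about one BSA each. Expect the bed to hold up to about 1.5 mg.
3. Overload a small portion of a gel prepared this way, alongside a ligand-free blank, for your usual contact time. Subtract the protein in the flow-through and washes from the input, then subtract what the blank retains.
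4. Measure the eluate as well, since bound protein is not necessarily recovered.
5. In the thesis, write: "The fusion resin's capacity is limited by its low ligand density, which may reflect surface crowding or exclusion from pores." If you mention its better binding per tetramer, say that the comparison assumes complete amine coupling. Present random orientation and lysine modification only as candidate reasons for that difference.

Leave the linker as it is, and run your 1.2 mg sample on the Affi-Gel bed.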